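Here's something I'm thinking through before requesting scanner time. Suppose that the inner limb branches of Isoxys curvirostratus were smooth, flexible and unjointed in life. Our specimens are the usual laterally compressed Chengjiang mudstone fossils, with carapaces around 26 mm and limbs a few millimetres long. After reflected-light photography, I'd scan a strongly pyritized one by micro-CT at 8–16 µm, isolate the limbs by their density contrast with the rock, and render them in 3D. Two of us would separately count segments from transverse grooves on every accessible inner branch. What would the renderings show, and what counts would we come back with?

The scan mostly maps pyrite, so a crack or unmineralized gap could look like a groove. Could that make a smooth limb seem jointed? It would need to repeat at similar positions on branch after branch. Cracks tend to cut at arbitrary angles and continue into neighbouring limbs or matrix, while pyrite gaps are ragged and patchy. A limb a few millimetres long spans hundreds of voxels, enough to see those differences, and strong pyritization should limit the gaps. So I'd expect flattened, smoothly curving branches with some graininess and occasional breaks. You might disagree over a stray notch, but you'd both come back with undivided branches and no repeatable series of segments.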